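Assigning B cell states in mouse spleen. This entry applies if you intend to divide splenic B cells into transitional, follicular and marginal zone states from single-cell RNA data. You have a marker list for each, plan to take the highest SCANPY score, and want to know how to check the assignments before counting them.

Scores from different lists aren't reliably comparable, so one label can swallow related states. Average each signature overall and within independently identified groups, such as antibody-tagged cells. Look for unequal overall means and one winner everywhere.

Adjusted Neighborhood Scoring (ANS) averages each marker's excess over 100 controls matched to its mean expression, omitting markers among the 50 most expressed genes. It usually labels related human states better, but that benefit is unproven in mice. If one signature always wins, rescore all spleens together with ANS and keep whichever labels better match your independent groups.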